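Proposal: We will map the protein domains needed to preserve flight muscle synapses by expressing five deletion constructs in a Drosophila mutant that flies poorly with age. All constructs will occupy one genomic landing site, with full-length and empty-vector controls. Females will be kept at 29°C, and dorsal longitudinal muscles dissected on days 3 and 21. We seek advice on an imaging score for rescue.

Review: The domain map will depend on whether the score reflects general form or the details that make the structure useful. Overall form tolerates many defects, so it tends to award success too freely. A small engineered protein can be well folded and heat-stable yet bind its target poorly, possibly because its helices hold the binding motif in the wrong position. Designers have to measure binding for each variant.

A full-sized arbor offers the same false comfort as that stable fold. If size were your score, an inactive construct could appear to rescue, and you would call an essential domain dispensable.

In aging, flight-impaired mutants, neurites traced with anti-HRP frequently lengthen or stay level during synaptic decline. The proportion of boutons keeping Synapsin and dPak follows that decline far more reliably. Stain for all three, and pick out boutons from HRP alone so that depleted ones remain in the denominator. Fix thresholds on young controls. Define rescue as a smaller age-related loss of positive boutons than with empty vector, benchmark it against the full-length construct, and check it against flight at both ages.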